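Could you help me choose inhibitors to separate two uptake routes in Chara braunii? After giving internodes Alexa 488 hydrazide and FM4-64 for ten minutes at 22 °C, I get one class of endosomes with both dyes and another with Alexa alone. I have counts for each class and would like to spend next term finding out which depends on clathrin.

First establish that there are two classes. The wall may delay the dyes unequally, creating Alexa-only endosomes within a single route. Incubate prechilled cells with both dyes together for 45 minutes on ice, letting them penetrate while endocytosis is stopped. Wash cold, chase warm for about 40 minutes, and compare with warm loading at the same chase. If nearly all Alexa spots now contain FM4-64, your second class probably reflects staining or detection. Order inhibitors only if it survives longer cold loading and a check of detection limits.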